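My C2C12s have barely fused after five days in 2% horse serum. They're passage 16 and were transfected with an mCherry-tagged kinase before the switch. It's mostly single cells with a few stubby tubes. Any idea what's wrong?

My best bet is that the cells have lost fusion capacity or were too sparse after transfection. Passage 16 isn't necessarily too old, but C2C12s fuse poorly once stocks have repeatedly reached confluence, and transfection toxicity can thin the monolayer. The kinase is the other real candidate, since sustained growth signaling can block differentiation.

Look at the mCherry in your current dish first. If the unlabeled cells also fail to fuse, suspect the culture or transfection. If tubes are mostly unlabeled while red cells stay single, suspect the kinase.

Did you transfect in suspension? With GenJet at least, that can leave rounded cells and a few small tubes, even if you plate more cells. If so, transfect attached cells at about 95% confluence instead and switch about 3.5 hours later.

Next time, thaw an earlier vial and keep stocks below 70% confluence. Compare untransfected, mCherry-only and kinase wells, adding a kinase-dead version if you have one. With most reagents, transfect attached cells at 70 to 80%, replace the medium after four to six hours, and switch only at 90 to 100%. Rinse with PBS first and feed daily. You should see tubes by days 3 to 5.

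If untransfected cells fail too, try another horse serum lot and add about 1 µg/mL insulin. If both transfected groups fail, halve the DNA and reagent. If only the kinase blocks fusion, that may be a result, and myogenin and myosin heavy chain staining will separate failed differentiation from failed fusion. To study it in mature tubes, use a doxycycline-inducible construct and induce after they form.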